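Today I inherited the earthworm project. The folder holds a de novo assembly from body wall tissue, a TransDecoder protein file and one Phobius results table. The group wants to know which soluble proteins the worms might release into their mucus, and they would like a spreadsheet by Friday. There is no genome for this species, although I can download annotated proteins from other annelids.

Above all, I must trim and retest proteins with an early helix and no signal peptide before I discard them. I will cut each back to the methionine nearest the helix on its upstream side, then give it to Phobius again. My reason is that TransDecoder may have started too early, burying a real signal peptide far enough inside to be scored as transmembrane. Simply sorting the existing table would lose it.

I need to confirm that the first run included 5′-partial ORFs. I will try helices starting within 70 residues, although that is only a guess, and go further if rescues persist near the limit. Sequences without a suitable methionine stay unresolved. Those that acquire a signal peptide get flagged and added to the existing positives, and afterward I can remove whatever still has a helix.

I could accidentally turn anchors into apparent signal peptides this way. I will therefore check annelid homologs for matching starts and for conservation of what I cut, and verify cleavage sites with SignalP.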